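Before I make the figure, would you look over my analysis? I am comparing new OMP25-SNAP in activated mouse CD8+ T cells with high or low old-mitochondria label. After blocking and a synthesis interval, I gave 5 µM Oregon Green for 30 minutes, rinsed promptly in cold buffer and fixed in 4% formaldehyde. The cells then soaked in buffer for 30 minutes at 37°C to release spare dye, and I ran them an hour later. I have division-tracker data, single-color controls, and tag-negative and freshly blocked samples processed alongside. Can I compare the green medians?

Yes, you can. A warm washout distorts this comparison when cells are alive, because mitophagy continues to deliver labeled protein to acidic lysosomes and some subsets lose signal faster than others. Your cells were fixed before the soak. They could no longer carry out autophagy, so the soak simply helped remove free dye. Keep it, and analyze the files in the usual way.

1. Apply compensation from your single-color controls, which should have been fixed like the samples. Check spillover from the old label into the green channel carefully, since that label defines your groups.
2. Gate intact single cells by scatter. Exclude dead cells if you included a fixable viability stain.
3. Separate the division peaks. Within each peak, draw the old-label-high and old-label-low gates, using the same rule for every sample.
4. Confirm that tagged cells are clearly brighter than both the tag-negative and freshly blocked samples. The first control shows autofluorescence and retained dye, while the second also reveals incomplete blocking. If free dye obscures the signal, add washes or use less dye next time.
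5. For each subset, subtract the median green fluorescence of identically processed tag-negative cells in the same division from the subset's median.
6. Divide the corrected value for old-label-low cells by that for old-label-high cells within each mouse. Plot the paired values, and use mice as the replicates in your statistics.
7. Show representative histograms beside the summary, so that readers can see whether a median describes each population well.

Describe the result as new OMP25-SNAP accumulated between the block and fixation. It is a reasonable estimate of synthesis, although, like any such reading, it includes turnover that occurred while the cells were alive. State in the legend that fixation directly followed labeling. You do not need to repeat the experiment or add a lysosomal inhibitor on account of the soak or the wait.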